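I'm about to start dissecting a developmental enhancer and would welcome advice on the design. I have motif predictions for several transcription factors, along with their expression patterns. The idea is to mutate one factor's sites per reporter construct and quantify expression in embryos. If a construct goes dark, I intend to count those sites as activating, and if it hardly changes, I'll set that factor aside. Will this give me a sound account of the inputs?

It will tell you which sites are required, but roles need another construct. A dark reporter may have lost an activator or released a repressor, and the factor you set aside could be that repressor.

Drosophila reporters of the even-skipped stripe 2+7 enhancer show this. Stripe 2 is lost without the predicted Caudal sites, slightly weaker without the Hunchback sites, and present again without both. The Caudal-site sequences keep Hunchback from repressing. How widely this applies to other enhancers isn't established, so check yours directly.

For each dark construct, choose a factor that is present in those cells and represses elsewhere, and mutate its sites as well. Compare the wild type, the two singles and the double at one genomic insertion site.

Conclude that the first sites block repression if the second mutation restores expression but gives no increase by itself. If it raises expression by itself too, ordinary repression could explain the rescue. If nothing returns, activation and a different repressor both remain possible. In those last two cases, write "required for expression" in your account.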